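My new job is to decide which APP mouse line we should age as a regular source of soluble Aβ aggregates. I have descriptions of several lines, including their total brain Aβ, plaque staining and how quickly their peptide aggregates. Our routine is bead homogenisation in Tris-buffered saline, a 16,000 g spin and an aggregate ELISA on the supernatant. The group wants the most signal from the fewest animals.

Most people would pick the line with the most Aβ, or one famous for protofibrils, and dismiss a fast-depositing line as all pellet. But I need to ask what kind of deposit it makes. Dense cores should sediment. Loose plaques probably fragment during homogenisation, and our spin is too mild to remove all the pieces. Fast aggregation could thus drain the small oligomers while stocking a large, easily extracted reservoir.

So my first candidate is aged tissue full of diffuse deposits, even with a modest total. If we wanted material soluble at 100,000 g, I would lean towards the dense-plaque lines instead.

The evidence is narrow and the mechanism unproven, so I will request a little tissue before we breed anything. I will divide each supernatant, spin one portion at 100,000 g, and assay serial dilutions of both with our antibodies. My ranking will use 16,000 g supernatant volume times the dilution factor reaching our target signal. If 1 − C100/C16 is high, most of that signal is sedimentable, and I must mix while aliquoting and skip further clarification.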